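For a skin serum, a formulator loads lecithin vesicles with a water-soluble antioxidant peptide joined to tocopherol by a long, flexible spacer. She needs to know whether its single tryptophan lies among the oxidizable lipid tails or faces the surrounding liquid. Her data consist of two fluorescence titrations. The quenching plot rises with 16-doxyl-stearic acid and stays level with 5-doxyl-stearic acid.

A doxyl group quenches wherever it travels, and one near the end of a fatty chain travels widely. The observed quenching thus sums encounters at every depth visited, probably including the interface. A tryptophan among the tails would ordinarily meet both probes. It follows that a response to 16-doxyl alone may come from the surface and cannot be converted into a position.

The formulator therefore needs a quencher that reports from the water. Acrylamide gives I₀/I = 1 + Ksv[Q], with I₀ and I the intensities before and after adding concentration [Q]. Shielding reduces collisions, so burial should cut Ksv sharply. She should measure it with and without vesicles at 290 nm excitation, using untagged peptide as a control. Nonpolar surroundings also shift emission toward blue, which supplies a second test.

Mostly retained Ksv and no blue shift leave two possibilities, namely surface-bound and unbound peptide. A separate di-8-ANEPPS binding titration distinguishes them. If it shows binding, she can place the residue around the headgroups. Because the probe's excursions are inferred from limited evidence, she should also confirm that both stearic acids were incorporated.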